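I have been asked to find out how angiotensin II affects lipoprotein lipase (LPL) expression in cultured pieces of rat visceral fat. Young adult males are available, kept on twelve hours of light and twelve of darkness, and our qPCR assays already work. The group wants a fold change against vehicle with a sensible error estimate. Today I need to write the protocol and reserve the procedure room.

My instinct is to take the first morning slot, since the rats will have eaten all night. That could give me a false negative. Suppression of LPL relies on phospholipase C β4 (PLCβ4), which rises hours after the night's feeding. Perirenal fat tends to respond when removed at mid-light or lights-off, but not at lights-on or mid-dark. Mid-morning is an unknown, and I cannot count on culture to erase the tissue's starting state. The booking is therefore my most important decision.

1. I will look up when the lights come on and begin euthanasia six hours later, at zeitgeber time 6 (ZT6). Further animals will follow soon afterward, with every time logged. The hours between ZT6 and ZT12 are probably fine, though that is an inference.
2. I will keep chow and water in all cages, including transport and holding cages, because fasting lowers PLCβ4 even at the right hour.
3. I will dissect perirenal fat promptly and freeze a portion. I will not pool depots, since inguinal fat responds in the opposite direction.
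4. I will divide each rat's tissue between vehicle and treatment, keeping preincubation identical. My reference condition will be 1 µM angiotensin II for 18 hours, a concentration far above that in blood.
5. I will subtract reference-gene Ct from LPL Ct to get ΔCt, then vehicle ΔCt from treated ΔCt to get each rat's ΔΔCt. Fold change is 2^(−ΔΔCt).
6. Support for this window is limited, so I will begin with a pilot at ZT0 and ZT6, compare ΔΔCt directly, and size the main experiment from its scatter.

If LPL does not fall, I will check the time log, food access and PLCβ4 protein before calling the hormone inactive. I can also apply 10-100 nM phorbol myristate acetate, which bypasses PLCβ4 and should lower LPL if the rest of the pathway works.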